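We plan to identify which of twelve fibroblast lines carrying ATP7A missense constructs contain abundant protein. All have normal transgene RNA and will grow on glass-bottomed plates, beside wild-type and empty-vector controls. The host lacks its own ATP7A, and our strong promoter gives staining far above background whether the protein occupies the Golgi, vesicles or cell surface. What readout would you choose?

Calling something absent from a missing signal is risky if the signal has an additional prerequisite. In NMR mapping of sugar binding, for instance, a true contact can disappear because its line broadens, probably through exchange between bound and free states.

Your project resembles a case of this. In patient fibroblasts, endogenous ATP7A is so faint that it must be concentrated in the Golgi to show, and dispersal mimics degradation. But that error needs spread-out protein to fall below detection. Yours stays bright in all those locations, so moving cannot hide an abundant variant.

Use ordinary immunofluorescence. Stain the lines together, keep exposure constant, and compare whole-cell intensity with your two controls. Bright lines contain abundant ATP7A, and you can take lines at background as lacking it in abundance.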